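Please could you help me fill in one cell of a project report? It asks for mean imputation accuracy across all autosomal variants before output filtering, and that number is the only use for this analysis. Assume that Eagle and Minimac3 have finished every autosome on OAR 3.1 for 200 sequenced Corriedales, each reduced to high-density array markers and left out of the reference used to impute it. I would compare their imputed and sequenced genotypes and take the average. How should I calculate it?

Average the per-variant correlations over the whole unfiltered output, just as you propose.

An overall figure causes trouble when someone uses it to vouch for a particular locus. In sheep it can exceed 0.9 while regions such as chromosome 10 at 70–74 Mb lie below 0.7, which is why association work needs accuracy in 1-Mb windows. Your report asks only for the overall mean, and any poor regions already contribute their proper share to it. Segments sometimes have to be removed to get FImpute through a chromosome, but your Minimac3 jobs are complete.

Here is the calculation.

1. Match the imputed and sequenced files by animal, position and alleles, making sure that both count the same allele.

2. Set aside the array markers. Their genotypes were supplied to the program, so including them would inflate the result.

3. Code the true and imputed calls as 0, 1 or 2 copies of the counted allele.

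4. For each remaining variant, calculate the Pearson correlation between the two sets of calls across the 200 Corriedales, skipping missing sequence calls. Minimac3's own R² is an internal estimate and should not replace this comparison.

5. Count the variants for which either set of calls shows no variation. Their correlations are undefined, so leave them out of the average and state how many there are.

6. Add the defined correlations from all autosomes and divide by their number. Avoid taking a simple average of chromosome means, which would give variants on small chromosomes too much weight.

Apply no R² threshold and cut no regions, since either would change the quantity you were asked for. Enter the single value, described as the mean correlation between true and imputed genotypes at non-array autosomal variants before filtering.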